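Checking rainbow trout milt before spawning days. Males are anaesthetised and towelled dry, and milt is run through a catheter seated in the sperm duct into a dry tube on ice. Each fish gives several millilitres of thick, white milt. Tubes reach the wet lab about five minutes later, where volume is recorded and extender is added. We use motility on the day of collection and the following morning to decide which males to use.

Milt needs to go directly into extender when urine cannot be kept out of it, as in flatfish whose pore is too narrow for easy catheterisation. In those fish, a few undiluted minutes can spend much of the sperm's activity. Here the catheter takes milt from inside the duct and bypasses the urine, so the standard dry collection is appropriate.

1. Collect into a dry tube and shield it from drips, because fresh water activates trout sperm.
2. Carry the tube over ice. Seminal plasma keeps the cells at rest, so five minutes is acceptable.
3. Read the volume, then add trout extender at the standard ratio. This order gives an exact dilution.
4. Activate a small aliquot and read at the same early time in three replicates, because trout sperm swim only briefly.
5. Store the remainder in a shallow layer at 4°C, so the cells stay cool and receive oxygen.
6. Score again next morning and select males on that reading, since even clean samples age at different rates.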